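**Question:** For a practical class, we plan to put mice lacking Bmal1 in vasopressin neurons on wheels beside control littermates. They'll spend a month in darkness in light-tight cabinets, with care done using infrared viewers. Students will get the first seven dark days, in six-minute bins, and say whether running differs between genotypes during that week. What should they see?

**Best answer:** Stray light is what most people would ask about, and your cabinets and viewers take care of it.

You are viewing a frail rhythm through one output and one time window. That can mislead if the snapshot is taken to show that the rhythm endures. These mutants usually stay weakly rhythmic in home-cage recordings, but their wheel rhythms can disappear after 10–20 days in darkness. No one knows why, and labs report mixed results, so anyone claiming persistence should check it.

Your mice may well lose their rhythms later that month. But your students are asking only about the first week, and nothing afterward can change those records. Expect consolidated running in controls and split, longer-period running in mutants. Hand out the seven days as planned, and have the class compare ordinary double-plotted actograms.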